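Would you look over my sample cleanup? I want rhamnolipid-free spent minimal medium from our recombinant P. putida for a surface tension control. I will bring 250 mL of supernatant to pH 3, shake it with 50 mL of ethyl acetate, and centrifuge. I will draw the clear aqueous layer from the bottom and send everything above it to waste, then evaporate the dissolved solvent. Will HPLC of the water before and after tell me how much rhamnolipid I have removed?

Yes, it will. Water readings mislead when people use them to claim product recovery, because much of what leaves the water never reaches the clear ethyl acetate. You want only the water, and you are discarding both the solvent and the interphase between the layers, so that shortfall does not affect you. Draw off the bottom layer cleanly, multiply each aqueous concentration by its measured volume, and calculate removal as 1 − (final mass ÷ starting mass). Expect nearly complete removal, and go ahead as planned.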